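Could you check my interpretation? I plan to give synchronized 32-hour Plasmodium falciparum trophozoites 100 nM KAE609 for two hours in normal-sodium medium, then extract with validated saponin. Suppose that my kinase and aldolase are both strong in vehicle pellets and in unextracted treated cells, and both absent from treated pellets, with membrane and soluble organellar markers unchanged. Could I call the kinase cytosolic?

Most people would ask whether the drug destroys your kinase, but the unextracted cells would exclude that.

You are also judging a new target at one modest strength, which can leave reluctant responders looking inert. Long lymph vessels, for instance, often ignore pressure gradients that slow contractions in short ones, probably because flow is too weak. In your assay, some cytosolic protein can linger at 100 nM, mimicking an organellar pool, and leave only at 1 µM.

That error requires a leftover band, however, and you would have none. Complete release would show that the dose sufficed for this kinase. Go ahead at 100 nM, and report that outcome as supporting a cytosolic location.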